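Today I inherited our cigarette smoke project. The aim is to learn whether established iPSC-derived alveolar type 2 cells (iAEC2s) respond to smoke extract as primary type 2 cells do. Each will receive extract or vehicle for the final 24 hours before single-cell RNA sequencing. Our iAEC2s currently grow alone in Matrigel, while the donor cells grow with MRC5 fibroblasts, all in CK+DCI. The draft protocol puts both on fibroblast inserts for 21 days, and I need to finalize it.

First I need vehicle controls that are still good type 2 cells. MRC5 feeders can lower SFTPC in iAEC2s and send a fraction into a KRT17-positive transitional state within a week. That resembles epithelial injury, so the draft could blur the very response I want to measure. Keeping these fast growers for three weeks would encourage further drift.

I will therefore leave fibroblasts out of the iAEC2 wells. On day 0, I will seed 5,000 primary cells with 50,000 fibroblasts per insert. On day 14, I will seed 10,000 iAEC2s per insert. Both get 100 µL of 1:1 Matrigel and medium, with CK+DCI underneath. Exposure starts on day 20, and capture follows on day 21 at similar confluence.

I will compare each population with its own vehicle control. Feeders and culture age still differ, so I cannot assign a different response solely to cell origin. Since the feeder evidence comes from a single line and culture system, I will first check SFTPC and KRT17 after a week with and without MRC5, and confirm our growth rates.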